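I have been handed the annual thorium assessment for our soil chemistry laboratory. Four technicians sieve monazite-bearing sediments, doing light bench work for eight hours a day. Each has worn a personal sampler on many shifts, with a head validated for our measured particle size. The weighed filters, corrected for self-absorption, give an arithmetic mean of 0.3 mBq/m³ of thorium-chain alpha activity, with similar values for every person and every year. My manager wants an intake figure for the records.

A hasty answer would call all that alpha activity thorium-232 and overstate its intake sixfold. Assuming equilibrium, I need to divide by six.

Can I then trust the air figure? I would doubt it for heavily exposed people, especially where coarse dust escapes the sampler, a job average hides individuals, or hard labour increases breathing. Intake can then be severalfold higher than recorded, and I would want urine or lung measurements.

But our concentration is only 0.3 mBq/m³, and it comes from suitable samplers worn by the technicians themselves. The calculation is 0.3 × 8 × 1.2 ÷ 6, using 1.2 m³/h for light work. That gives about 0.5 mBq per shift.

Years of inhaling 1 Bq/day produce roughly 0.2 mBq/day in urine, so our technicians would excrete around 0.0001 mBq/day from work. Even ten times that falls below ICP-MS detection limits of 0.002–0.01 mBq/day. Their lung burdens would also be far too small to count.

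I will multiply the shift intake by each person's shifts worked and record the result. Routine air sampling is sufficient here.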